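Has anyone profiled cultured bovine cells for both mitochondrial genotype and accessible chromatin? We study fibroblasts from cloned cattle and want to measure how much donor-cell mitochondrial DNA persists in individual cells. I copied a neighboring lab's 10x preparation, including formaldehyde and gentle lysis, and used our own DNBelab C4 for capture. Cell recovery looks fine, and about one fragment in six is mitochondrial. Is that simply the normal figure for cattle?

What stands out is that formaldehyde-fixed cells went into a C4. That pairing tends to give a share like yours, so I would not attribute it to the species yet. One untested explanation is that proteins crosslinked to DNA get in the polymerase's way once cells are encapsulated.

Divide a fresh harvest and treat half as before. Give the other half 10 minutes on ice in 1 mL of precooled absolute methanol instead. Collect those cells at 300 × g for 5 minutes at 4°C and rinse with 1 mL of cold PBS. Follow with 10 minutes on ice in lysis buffer with 0.1% NP-40, free of Tween-20 and digitonin, then wash three times and tagment.

Compare mitochondrial share and transcription start site enrichment at matched depth. Methanol can improve both, with the share reaching half or more, although experience is too limited to promise that in cattle. Even with better coverage, donor DNA at a fraction of a percent needs confirmation by something sensitive, such as digital PCR.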